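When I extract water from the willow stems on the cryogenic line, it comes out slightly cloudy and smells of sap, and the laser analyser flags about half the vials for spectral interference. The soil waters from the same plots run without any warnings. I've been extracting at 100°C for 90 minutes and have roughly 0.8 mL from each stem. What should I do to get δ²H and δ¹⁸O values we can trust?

Your best route is to have the stem waters measured by IRMS. Co-distilled organics, especially methanol and ethanol, distort laser spectra but barely affect IRMS. High-temperature conversion gives both isotopes from about 0.2 mL in an insert vial.

To use the laser, add a few milligrams of dry activated charcoal overnight, filter through a small 0.2 µm filter, and treat a standard identically. Charcoal removes alcohols poorly, so also use a combustion module or calibrated spectral correction. Verify about ten by IRMS, including unflagged vials.

Keep your extraction settings if weighing and oven drying show over 98% recovery. Cryogenic extraction can itself lower stem δ²H by several to ten per mil, whichever instrument you use, so rely more on δ¹⁸O when matching stems to soils.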